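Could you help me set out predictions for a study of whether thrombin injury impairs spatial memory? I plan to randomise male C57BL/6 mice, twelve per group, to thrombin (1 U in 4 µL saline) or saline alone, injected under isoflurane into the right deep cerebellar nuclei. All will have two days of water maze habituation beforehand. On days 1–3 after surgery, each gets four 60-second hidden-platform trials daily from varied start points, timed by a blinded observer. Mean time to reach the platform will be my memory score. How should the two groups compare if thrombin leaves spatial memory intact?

The thrombin group will probably take longer to reach the platform even if its spatial memory is intact, so you should not predict equal scores.

The difficulty is the injection site. Escape time depends on both knowing where the platform is and being able to get there. The deep cerebellar nuclei carry most of the cerebellum's output, and damage on the right is likely to disturb posture and coordination on that side. One unit in 4 µL is a substantial insult to such a small structure, and days 1–3 fall when swelling and motor impairment should be near their worst. A mouse that remembers the location perfectly may still swim slowly, veer, circle or struggle to climb out.

Could that be too small to matter? It is unlikely, because in a 60-second trial even ten extra seconds could pass for a memory deficit. Saline controls share the anaesthesia, needle track and injected volume, but not the thrombin injury. Randomisation, blinding and habituation cannot remove a motor effect caused by the treatment itself, and this one pushes latency in the same direction as forgetting would.

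I would add visible-platform trials and video tracking of swim speed and path, and check rotarod or beam performance. Similar slowing with the platform in plain view would point to a performance problem. For memory, use a probe trial with the platform removed and score preference for the target area. Since severe circling can distort that too, it is best to delay testing until the groups swim comparably, which also protects ataxic mice from drowning. If your question is retention, train them to the platform location before surgery.

Your prediction for intact memory would then be longer early latencies after thrombin, but a similar preference for the correct location once swimming has recovered.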